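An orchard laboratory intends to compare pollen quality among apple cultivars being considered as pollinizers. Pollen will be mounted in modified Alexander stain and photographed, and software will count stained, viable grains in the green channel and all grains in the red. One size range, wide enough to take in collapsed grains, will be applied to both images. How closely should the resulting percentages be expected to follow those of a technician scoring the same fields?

They may agree well, but agreement depends on whether anything other than pollen is counted in just one channel. In grapevine treated with this stain, small fuchsin-stained blobs can lie beside viable grains, more commonly in some cultivars than in others. They register in green but not in red, and a minimum area low enough for aborted grains risks admitting them. In apple, this is a risk to check.

The direction of any such error is predictable. With V viable grains, T total grains and B counted blobs, the software reports 100 × (V + B) ÷ T. Five counted blobs per hundred grains therefore add five percentage points, and cultivars with unequal numbers of blobs could change rank.

Begin by measuring aborted grains, viable grains and any blobs across the apple cultivars. Place the red minimum low enough to keep the aborted grains and the green minimum just below the smallest viable grain. Raising both together could remove aborted grains from the total, which would itself inflate viability. Derive the areas from the apple images, because published grapevine pixel limits, and the accuracy of the PollenCounter macro that uses them, cannot be assumed to transfer.

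Then select a few images of every cultivar, including those with the most stray stained material. Count each with the green minimum equal to the red, and again with it raised. Examine the objects removed, and compare both percentages with the technician's count within each cultivar. This reveals how much bias, if any, the shared range causes.

If nothing changes and both runs match the technician, keep the single range. If only blobs, debris or aborted grains disappear and agreement improves, adopt the raised green minimum. If viable grains disappear, lower it. If blobs are still counted at the highest setting that retains viable grains, score those samples by hand.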